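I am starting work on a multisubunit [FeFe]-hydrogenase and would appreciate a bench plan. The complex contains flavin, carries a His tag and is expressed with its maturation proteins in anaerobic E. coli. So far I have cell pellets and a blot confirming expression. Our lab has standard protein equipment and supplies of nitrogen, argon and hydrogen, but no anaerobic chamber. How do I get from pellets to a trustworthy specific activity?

Break the cells by sonication in buffer containing DTT and FMN. A sealed detergent lysis sounds safer, but it can lower activity by a factor of tens while still delivering protein from the column.

1. Saturate every buffer with nitrogen, and flush pellets, suspensions and extracts with argon. This can preserve activity without a chamber.
2. Prepare 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN. Use about 10 mL per litre of culture, adding lysozyme and DNase I.
3. Submerge the probe, blanket with argon and hold the suspension below 10 °C in ice water. Run at about 20% amplitude, alternating five-second pulses and rests. Allow 20 minutes of pulses for 50 mL. For 10 mL, 3–5 minutes is an untested starting point. Stop when released protein or activity plateaus.
4. Spin in sealed tubes at 20,000 × g for 20 minutes at 4 °C, and save some extract.
5. Load promptly onto nickel resin equilibrated in the same buffer without FMN, then wash and elute with imidazole.
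6. Assay extract and eluate for benzyl viologen reduction at 578 nm and 37 °C in hydrogen-saturated buffer. Start with about 20 µg of purified enzyme, subtract a nitrogen-saturated control and express rates per milligram.
7. Confirm hydrogen evolution from reduced methyl viologen. Neither dye establishes activity with physiological partners.
8. Check that your resin tolerates dithionite, then compare buffers with and without a fresh addition. Some [FeFe]-hydrogenases reportedly lose activity faster without it.

The evidence favouring sonication is thin and does not separate detergent damage from oxidation or cofactor loss, so adopt the buffer too. Some hydrogenases tolerate detergent well. If you need chemical lysis, first divide one pellet between the methods, match the additives and compare specific activities.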